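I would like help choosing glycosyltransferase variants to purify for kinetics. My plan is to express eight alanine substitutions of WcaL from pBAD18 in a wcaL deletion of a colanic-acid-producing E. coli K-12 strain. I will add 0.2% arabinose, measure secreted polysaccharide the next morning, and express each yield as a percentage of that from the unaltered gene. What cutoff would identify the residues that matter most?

Before choosing a cutoff, find a condition in which the unaltered gene rescues, because every percentage depends on it. Induced pBAD18 carrying Erwinia amylovora EAMY_2231 leaves its mutant's secretion low, although the same plasmid restores it uninduced. That is established for that gene alone, but similar behavior in WcaL would make functional variants look dead.

Grow the deletion carrying unaltered wcaL, each variant, or empty vector in glucose-free medium, both without arabinose and at 0.2% (w/v). Include the parent strain, and take the empty-vector deletion as your baseline.

Wherever induced rescue is poor, put that construct and empty vector separately into the parent and grow them both ways. Record growth and polysaccharide per cell density. If the induced construct reduces either below induced vector, it is harmful for some reason, and its low induced yield cannot establish lost function.

If unaltered wcaL rescues in neither condition, move to intermediate doses or its own promoter. Then rank the variants where the unaltered gene reproducibly rescues, and purify those that consistently fall short there.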